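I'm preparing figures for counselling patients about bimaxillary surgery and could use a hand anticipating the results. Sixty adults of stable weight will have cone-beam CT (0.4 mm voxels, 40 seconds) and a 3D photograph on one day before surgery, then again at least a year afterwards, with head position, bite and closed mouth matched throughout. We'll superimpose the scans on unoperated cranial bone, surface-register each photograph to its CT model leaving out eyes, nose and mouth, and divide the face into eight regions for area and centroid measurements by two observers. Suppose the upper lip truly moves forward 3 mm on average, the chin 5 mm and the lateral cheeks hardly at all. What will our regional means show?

Your means should show about 3 mm of advancement at the upper lip, about 5 mm at the chin and close to zero at the lateral cheeks.

Misalignment between photograph and CT would have to reach millimetres and differ systematically between visits to change that picture. Each photograph is fitted to its own same-day scan, with posture and bite matched and the least reliable surfaces excluded, while unoperated bone links the visits. Residual error should be roughly half a millimetre to a millimetre per patient, and its random part shrinks to around 0.1 mm across sixty people. For counselling, show the spread alongside each mean, since individual responses vary.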